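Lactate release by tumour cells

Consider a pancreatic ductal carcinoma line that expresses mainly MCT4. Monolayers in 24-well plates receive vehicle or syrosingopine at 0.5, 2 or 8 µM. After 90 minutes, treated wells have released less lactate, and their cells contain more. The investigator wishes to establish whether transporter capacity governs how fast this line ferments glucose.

These observations leave the question open. Efflux is permeability multiplied by a driving force, and trapped lactate increases that force. Pancreatic lines can therefore lose most of their permeability yet regain nearly normal output. Even a lasting decline is ambiguous, since a 0.1-unit fall in intracellular pH (pHi), from drug or spent medium, can remove about a fifth of flux.

Begin by measuring pHi with a calibrated ratiometric dye, preferring doses that preserve it. Next, expose cells to 30 mM lactate for five minutes and remove it rapidly, keeping drug present. Permeability equals the initial rate of pHi rise times separately measured intrinsic buffering capacity, divided by [H⁺]in[lactate]in. Estimate loaded lactate as 30 mM × 10^(pHi − bath pH).

Then follow matched, strongly buffered cultures for about 16 hours, and plot post-lag output against permeability. Stable output means compensation, whereas proportional loss at steady pHi supports export limitation. If pHi drops, compare with drug-free cells acidified equally.

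Laboratories report differing outcomes, so verify compensation locally. Breast cancer and osteosarcoma lines may not recover, and lactate itself restrains mouse T-cell glycolysis.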